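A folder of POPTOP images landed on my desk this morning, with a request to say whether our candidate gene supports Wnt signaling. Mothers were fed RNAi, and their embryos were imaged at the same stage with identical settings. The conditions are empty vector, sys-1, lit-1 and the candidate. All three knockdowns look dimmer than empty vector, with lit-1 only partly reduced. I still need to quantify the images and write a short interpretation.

Is there any reason to distrust the direction? The troublesome case is the L4 uterus and spermatheca, where this array can rise with nuclear POP-1 and losing the activator LIT-1 makes it brighter. Labs have had mixed results, so the useful check is which way lit-1 loss moves the signal in the material at hand.

These are embryos, and that check is already in the folder. Maternal lit-1 RNAi partly dims them, as expected at this stage, and sys-1 RNAi dims them too. Removing known activators lowers the signal, so I can read the candidate in the ordinary way.

I will outline the same region in each embryo, subtract background, and divide by the mean corrected intensity of that session's empty-vector embryos. Then I will confirm that both control decreases hold numerically and compare the candidate with the variation among empty-vector broods.

If its decrease is reproducible and exceeds that variation, I will report it as a likely positive contributor to Wnt-dependent transcription in embryos.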